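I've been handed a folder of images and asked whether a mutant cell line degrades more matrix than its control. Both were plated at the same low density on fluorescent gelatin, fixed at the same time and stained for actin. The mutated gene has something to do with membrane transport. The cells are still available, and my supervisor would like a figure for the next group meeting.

A quick figure of total spots per cell could make a large effect look modest. Vesicles can carry secreted protease away from cells, and that degradation may change far more than what happens underneath.

So I'll mask the actin and report inside spots per degrading cell alongside outside spots per cell-free area. Could the outside ones just mark where cells have walked? I'll need live tracks on this very gelatin, since speeds on fibronectin may not carry over. Equal speeds would weaken that explanation, but I'd still want direct evidence before claiming secretion.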